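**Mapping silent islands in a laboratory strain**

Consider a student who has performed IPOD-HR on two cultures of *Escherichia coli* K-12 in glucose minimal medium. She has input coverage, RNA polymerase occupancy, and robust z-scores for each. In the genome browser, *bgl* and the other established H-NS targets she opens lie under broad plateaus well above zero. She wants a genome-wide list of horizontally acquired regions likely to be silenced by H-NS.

The choice of caller depends on how the silencer's complexes behave during extraction. Some are depleted from the interphase, so that bound regions score negative. This applies to Rok in *Bacillus subtilis* and to many H-NS-associated regions in *Vibrio cholerae*. In such organisms, or where the sign is unknown, both signs must be called. Here, established targets score positive in the student's own samples, as expected for *E. coli*. Conventional enrichment calling is therefore sufficient for her question.

She first smooths the scores with windows of 256 bp and 512 bp. The 90th percentile of the finer track serves as the threshold, with the 75th available for loose calls. A domain begins wherever the coarser track has a median above that threshold across at least 1,024 bp. It is extended for as long as the median remains above threshold, without passing a zero crossing. These values are starting points, and recovery of the plateaus she has already seen is a useful check on them.

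She next retains domains that appear in both cultures, have low polymerase occupancy, and are adequately covered by uniquely mapped input reads. Repeated insertion sequences that map poorly are recorded as missing data.

To connect the list with foreign DNA, she compares it with the remaining genome for AT content, mobile elements, and published H-NS sites. Significance comes from permutations that preserve domain lengths. This comparison must precede any selection by base composition, which would otherwise guarantee the answer.

Newly identified regions remain candidates until binding or deletion data support them, because the assay does not identify the bound protein. If an *hns* mutant becomes available, she should examine each wild-type interval for gains in polymerase occupancy and transcription, since derepression may be confined to a subset.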